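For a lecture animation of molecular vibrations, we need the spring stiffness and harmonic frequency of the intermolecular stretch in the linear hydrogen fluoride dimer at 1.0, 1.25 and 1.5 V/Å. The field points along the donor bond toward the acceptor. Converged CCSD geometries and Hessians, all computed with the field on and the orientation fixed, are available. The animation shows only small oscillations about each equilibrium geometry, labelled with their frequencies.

The stiffness and frequency will be taken directly from the existing Hessians. A contact force constant can mislead when it is used to say how strongly a dimer is bound in a field, because curvature need not follow well depth. That question calls for binding energies against monomers in the same field, supported by the donor red shift. Here the animation shows only small oscillations about equilibrium, so curvature is exactly the quantity required, and monomer energies would add nothing.

At each field, we will mass-weight and diagonalize the Hessian, confirm that the geometry is a minimum, and identify the intermolecular stretch as the mode in which the two molecules move toward and away from each other. Its eigenvalue λ gives the angular frequency ω = √λ and the wavenumber ω/(2πc). Treating the molecules as two rigid masses, the effective spring constant is k = μω², where μ is their reduced mass.

The animation will use the calculated displacements, and its labels will identify the frequencies as harmonic.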